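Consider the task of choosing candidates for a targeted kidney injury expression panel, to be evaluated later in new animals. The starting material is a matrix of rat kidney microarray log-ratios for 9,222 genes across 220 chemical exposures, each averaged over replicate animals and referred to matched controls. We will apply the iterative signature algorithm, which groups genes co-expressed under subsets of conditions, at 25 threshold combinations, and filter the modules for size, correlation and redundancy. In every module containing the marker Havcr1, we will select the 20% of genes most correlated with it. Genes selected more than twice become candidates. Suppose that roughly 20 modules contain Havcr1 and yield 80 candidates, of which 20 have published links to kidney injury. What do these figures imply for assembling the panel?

The 80 candidates are a little under 1% of the genes measured, and each repeatedly tracks Havcr1, an established marker of proximal tubule injury. Recovering 20 with published kidney injury links suggests that the selection is finding relevant biology. The other 60 may simply be less studied.

Would a slightly different set of exposures give a different list? Genes near the cutoff would probably swap, and recurrence across modules does not exclude this, because the modules share data. To spoil the shortlist, though, the correlations would have to rest largely on a few peculiar treatments. That is unlikely with 220 replicate-averaged exposures and a marker induced by many kinds of tubular damage. Exchanging one borderline, co-regulated gene for another costs little, and the new animals will determine which ones perform.

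The figures support taking all 80 forward with Havcr1, treating the 20 as literature-supported candidates and the 60 as potentially new markers. If space is limited, favour genes with frequent selection and large expression changes from both groups.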